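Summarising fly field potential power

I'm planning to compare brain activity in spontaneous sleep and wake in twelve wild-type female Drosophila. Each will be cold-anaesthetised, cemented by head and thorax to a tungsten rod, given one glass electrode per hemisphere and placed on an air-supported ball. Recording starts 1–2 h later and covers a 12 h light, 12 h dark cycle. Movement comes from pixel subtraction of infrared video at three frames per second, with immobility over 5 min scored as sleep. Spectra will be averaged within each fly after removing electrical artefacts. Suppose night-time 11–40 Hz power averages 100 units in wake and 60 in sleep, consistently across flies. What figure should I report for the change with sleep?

The comparison is made within flies and within the night, so electrode differences and lighting are largely controlled. Night-time recording will also mostly fall well after recovery from cold anaesthesia.

One concern is that a tethered fly could remain still while awake. Five minutes of immobility is the standard sleep criterion, however, and any included waking would tend to shrink the contrast. If 10% of scored sleep were really wake at 100 units, true sleep power would be about 56, giving a 44% fall. Even 20% contamination would give 50%. Neither changes the interpretation, and nothing here supports applying a correction.

Movement could instead inflate waking power. To explain the whole difference, residual artefact would have to supply 40% of waking power in this band, which is unlikely with a cemented head and artefacts removed.

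The figure to report is a 40% reduction in night-time 11–40 Hz power during sleep relative to wake, calculated as (100 − 60)/100. This is equivalent to a sleep-to-wake ratio of 0.60, or about −2.2 dB. The confidence interval should come from the twelve within-fly ratios, with sleep stated to mean immobility lasting over five minutes.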